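Does surrounding a sample with reagent mean that the reagent gets in? A dissolved radical can boost magnetic resonance signals from fungal walls, yet merely stirring it with the fungus can do nothing. It probably cannot approach the tightly packed polymers until the two are ground together.

Likewise, in vaccine testing, a brief bacterial bath sickens few young kingfish unless they have a small cut, probably because skin and mucus keep bacteria out. In both cases, poor entry passes for a weak response.

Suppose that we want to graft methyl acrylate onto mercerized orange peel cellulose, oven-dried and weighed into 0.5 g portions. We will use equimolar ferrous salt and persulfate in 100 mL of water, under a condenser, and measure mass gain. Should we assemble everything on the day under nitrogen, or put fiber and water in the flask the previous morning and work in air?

Here too, dissolved reagents must find sites inside a compact solid, and sites out of reach behave as though absent. Drying probably closes the pores, making the fiber as inaccessible as the fungal wall. The first route would therefore make good cellulose look unreactive. Unlike the fungus, however, this material opens with soaking alone.

Take the second route, stirring slowly for 24 hours at room temperature and grafting in that same water. Expect around 80% grafting or more, against a few percent from dry fiber, although the evidence for exact yields is thin. Nitrogen brings no benefit under a condenser, so keep the iron equimolar and check swelling before blaming air.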